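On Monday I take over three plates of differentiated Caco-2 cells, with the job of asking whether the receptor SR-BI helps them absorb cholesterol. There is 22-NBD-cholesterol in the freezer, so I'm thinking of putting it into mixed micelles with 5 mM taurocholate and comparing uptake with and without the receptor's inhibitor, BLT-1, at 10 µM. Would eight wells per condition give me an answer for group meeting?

The probe matters before the well count does. In this Caco-2 setup, NBD uptake stays level under BLT-1, whereas uptake of 21-methylpyrenyl-cholesterol falls to less than half. I couldn't dismiss SR-BI on NBD's evidence.

Could NBD be my passive control? Only after I've tested it against SR-BI knockdown and the uptake inhibitor ezetimibe, because results aren't consistent across labs. High ezetimibe doses can lower its uptake in Caco-2, and so can SR-BI loss in mouse macrophages. I'll buy the pyrene probe and run the plates with that at 5 µM.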